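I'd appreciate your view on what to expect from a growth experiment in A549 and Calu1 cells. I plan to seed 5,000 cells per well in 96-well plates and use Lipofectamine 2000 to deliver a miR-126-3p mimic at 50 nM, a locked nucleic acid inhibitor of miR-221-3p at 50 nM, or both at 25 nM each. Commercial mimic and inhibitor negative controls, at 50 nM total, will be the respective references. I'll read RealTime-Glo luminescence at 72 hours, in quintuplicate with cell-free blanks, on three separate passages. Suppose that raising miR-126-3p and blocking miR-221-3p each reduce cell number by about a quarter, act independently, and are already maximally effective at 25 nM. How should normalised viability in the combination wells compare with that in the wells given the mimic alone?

Each agent alone leaves about 0.75 of the control cell number. Halving the doses costs nothing because both are maximally effective at 25 nM, so independent action gives 0.75 × 0.75, or about 0.56. Total oligonucleotide stays at 50 nM, keeping the transfection burden comparable.

The main risk is a ceiling on growth or signal. With doubling times of roughly one to one and a half days, 5,000 cells become roughly 20,000 to 40,000 in 72 hours, approaching confluence in the faster wells. RealTime-Glo substrate can also become limiting if present throughout at high density. Either effect would flatten the controls most and raise both normalised values. Erasing the difference, however, would require even the combination wells, at roughly 11,000 to 22,000 cells, to reach the ceiling. That is unlikely, particularly as the mimic is taken to reduce cell number by a quarter. Adding the reagent near the endpoint avoids prolonged substrate consumption.

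The combination wells should therefore read lower, at about 56% of control against 75% for the mimic alone, in both lines. That is about a quarter less signal, or 19 percentage points, and it reflects independent effects without implying synergy.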